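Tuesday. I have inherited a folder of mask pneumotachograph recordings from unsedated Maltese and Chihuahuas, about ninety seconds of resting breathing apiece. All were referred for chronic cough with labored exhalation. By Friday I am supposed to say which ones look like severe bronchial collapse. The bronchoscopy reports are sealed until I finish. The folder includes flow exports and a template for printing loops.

My instinct is to sort the loops by scooping. But these dogs may dump most of their air immediately and then spend ages on the last little bit. A loop gives that bit almost no width, so I could pass a severe case as normal. I need seconds on the horizontal axis.

I'll use five to ten settled breaths each, check the zero, and carry expiratory time (Te) to the next sustained inhalation so that jitter can't shorten it.

My flow-time measure will be the time from dropping under 25% of peak expiratory flow, after the peak, until expiration ends, divided by Te. My volume-time measure will be 100 × ∫V(t)dt / (tidal volume × Te), where V(t) is what remains to be exhaled. A raised expiratory-to-inspiratory peak flow ratio would back them up.

I'll flag medians above 0.14 on the first or at most 31% on the second, then reread those traces for repeatability, leaks and pauses. The cutoffs are poorly established, so the sealed reports will be my check. I won't describe unflagged dogs as free of collapse.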